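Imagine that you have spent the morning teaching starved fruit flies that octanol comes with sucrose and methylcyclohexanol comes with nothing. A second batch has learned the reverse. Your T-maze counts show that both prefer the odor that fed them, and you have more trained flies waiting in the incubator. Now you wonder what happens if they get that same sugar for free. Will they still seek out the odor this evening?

Where you serve the sugar can decide your answer. The maze is sitting there, so you will be tempted to reuse its training tubes. Do that, and you should expect the memory to look untouched.

Serve it instead in agar vials like those the flies have been starving in. Add no scent, because a novel odor accompanying the sugar protects the old memory. Three hours after training, give half your flies five minutes with dried sucrose paper and half five minutes with plain paper. Put everyone back on sugar-free agar, and test at six hours. Take correct choices minus incorrect choices over the total, average the reciprocal batches, and collect at least ten such replicates per condition. The sugar group should score lower.

Is the trick just getting away from the training context? No, because vials also work for flies trained in vials. We don't know which feature matters, and the evidence comes from a single laboratory, so check any other container against housing vials. Call your result reduced expression, since a neural trace can remain.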